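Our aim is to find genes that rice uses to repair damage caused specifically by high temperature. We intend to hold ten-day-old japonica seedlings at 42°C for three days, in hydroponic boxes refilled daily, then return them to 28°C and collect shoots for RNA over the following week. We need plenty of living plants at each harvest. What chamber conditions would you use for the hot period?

You are treating the heat step as a way to manufacture one particular injury, so ask what else it manufactures. Warm air can take up much more vapor than cool air, and tissue exposed to it for days runs a growing deficit whenever evaporation exceeds supply. A full reservoir doesn't set the rate at which water arrives.

Here the exposed tissue is the very shoot you will harvest. At an ordinary humidity it would probably be recovering from dehydration as well as heat, and rehydration genes could enter your list as heat repair genes. You could also run short of plants, with the remainder biased toward those that held water best.

Grow the main batch through the hot period in near-saturated air. Drier air might seem kinder because it cools leaves, but rice of this age survives days at 42°C better when humid, probably because the shoots lose less water. Pilot the three-day exposure first to learn how many plants your cultivar will leave you. Heat a second batch at about 65% relative humidity, and keep unheated controls at both settings. Record leaf temperature, and measure relative water content through at least the first 36 hours and again when heating ends. Give priority to genes that respond after both treatments, and regard those confined to the drier batch as possible responses to water loss.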